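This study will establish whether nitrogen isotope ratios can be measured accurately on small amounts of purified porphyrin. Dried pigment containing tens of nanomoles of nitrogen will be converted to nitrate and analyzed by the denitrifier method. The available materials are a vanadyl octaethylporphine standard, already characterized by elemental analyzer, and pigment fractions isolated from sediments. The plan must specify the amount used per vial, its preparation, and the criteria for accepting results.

All digestions will use 0.05 M recrystallized potassium persulfate in 0.5 M NaOH (1.35 g and 2.0 g per 100 mL). This formulation is expected to convert the standard almost quantitatively without ultraviolet pretreatment. Low literature yields will not guide loading, because they probably reflect inadequate base, and assuming 10% recovery would produce a tenfold excess.

Moles of pigment will therefore equal target moles of nitrate divided by four. Aliquots will be dried in combusted vials, sealed with 1 mL of reagent, and autoclaved, initially for 55 minutes at 120°C. Blanks will follow every step, and solvent use will be minimized.

Yield will be blank-corrected nitrate, measured by chemiluminescence, divided by pigment nitrogen. Any shortfall will prompt an alkalinity check first. Acceptance requires nearly complete recovery and standard δ15N within 0.4‰ of the reference.

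Because evidence for omitting pretreatment is confined to pure standards, sediment fractions will be irradiated for six hours in dichloromethane before drying. That step will end only if paired splits agree in yield and δ15N with and without it.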